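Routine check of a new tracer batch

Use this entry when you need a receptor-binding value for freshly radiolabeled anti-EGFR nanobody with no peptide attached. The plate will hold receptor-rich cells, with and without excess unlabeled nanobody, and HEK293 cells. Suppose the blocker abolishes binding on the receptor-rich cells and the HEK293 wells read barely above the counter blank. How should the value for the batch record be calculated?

1. Confirm the construct. When this nanobody carries L-penetratin, excess plain nanobody partly blocks its binding even on nominally receptor-negative HEK293 cells, which makes blockable counts ambiguous. This batch carries no peptide.

2. Review the controls. Complete blocking and negligible HEK293 binding are the conditions under which the usual calculation is reasonable.

3. Subtract the blocked mean from the total mean on the receptor-rich cells. Nothing in these controls calls for a further correction.

4. Enter that difference in the batch record as receptor binding.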